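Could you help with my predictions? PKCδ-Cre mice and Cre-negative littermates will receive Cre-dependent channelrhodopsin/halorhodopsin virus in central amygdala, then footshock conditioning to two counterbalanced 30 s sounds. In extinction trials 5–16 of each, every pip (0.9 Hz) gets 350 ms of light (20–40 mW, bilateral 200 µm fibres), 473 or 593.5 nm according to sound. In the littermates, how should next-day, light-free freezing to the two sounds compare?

Without Cre, the littermates should express essentially no opsin, so any difference between the sounds would have to come from the light itself. Counterbalancing takes care of the sounds' identities, but wavelength stays tied to condition, so there are two routes to consider.

The first is heating. Your 350 ms pulses at 0.9 Hz give a duty cycle of about 32%, or roughly 6–13 mW averaged over a sound. That could warm tissue near the tips by very roughly one to a few degrees, probably more with blue light because blood absorbs it more strongly. Such warming can alter firing. To change your prediction, however, the difference in warming between colours would have to alter what is learned about one sound enough to show a day later. Both sounds get the same illumination schedule, the tissue cools between trials, and any lasting local damage would affect responses to both. I would expect little from this.

The second is that the mice may see the light, and they are more sensitive to 473 than to 593.5 nm. A visible flash could become part of the extinguished cue, letting some fear return when it is absent at test. That would need to be substantially stronger for one colour to separate the sounds. With shielded connectors, the sound should remain the dominant cue, since it alone predicted shock and is presented without light in the first four extinction trials. Any return of freezing is likely to be small and largely shared.

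I would predict about equal freezing to the two sounds in the littermates the next day, with both below early-extinction levels, allowing for some spontaneous recovery. Their blue-minus-yellow difference should be near zero, and it is the right reference for the same difference in the PKCδ-Cre mice.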